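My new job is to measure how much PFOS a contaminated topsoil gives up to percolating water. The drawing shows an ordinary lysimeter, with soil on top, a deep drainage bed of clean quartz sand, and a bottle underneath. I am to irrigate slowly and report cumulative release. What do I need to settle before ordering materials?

The bottle only sees what passes the sand. A deep, drained bed stores PFOS, with months before the main breakthrough starts, so I could seriously underreport release.

I'll feed two small outlets, one with the bed and one bare, identical leachate-strength PFOS at my real unsaturated flow per area. If the added lag uses much of my expected drainage, I'll first try reducing or dropping the sand on a small scale. That may not help, so I'll watch for escaping fines and altered wetness. My final balance gets three measured entries: soil, sand and leachate.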